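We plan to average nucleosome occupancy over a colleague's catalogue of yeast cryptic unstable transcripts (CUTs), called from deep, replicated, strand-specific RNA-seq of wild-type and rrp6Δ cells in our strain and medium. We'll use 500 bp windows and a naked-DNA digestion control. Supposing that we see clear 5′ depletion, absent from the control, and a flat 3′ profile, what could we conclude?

Best answer: Nuclease bias is the usual objection, but your control would have dealt with it.

A borrowed list does raise another question, because a group mean can display a trait that only some stray members possess. With array-defined CUTs, entries that RNA-seq can't confirm contribute most of an apparent 3′ dip.

For that to happen, the list must contain entries that lack the defining response under your conditions. Yours was selected for that very response, with sensitive data from the same strain and medium, so there is no need to revalidate it.

Average the whole catalogue as planned. You could conclude that these CUTs have, on average, a nucleosome-depleted 5′ region and no well-defined depleted region at their annotated 3′ ends.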